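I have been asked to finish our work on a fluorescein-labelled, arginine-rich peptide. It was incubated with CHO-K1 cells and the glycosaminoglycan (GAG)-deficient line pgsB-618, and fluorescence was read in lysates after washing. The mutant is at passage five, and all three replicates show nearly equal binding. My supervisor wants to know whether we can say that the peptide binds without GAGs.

That depends on whether the mutant lacked GAGs on the day. Even young stocks can carry cells that make heparan sulfate (HS) and take over within weeks. I don't know how often this happens, but lysates would hide it in every replicate. If a fraction f binds like the parent, I see only (1 − f) times the true difference in means.

So I will first stain both lines with anti-HS antibody 10E4 at the assay passage, an hour after trypsinisation, with a viability dye and a secondary-only control. Flow histograms will give me f.

If the mutant is mixed, I will plate 0.5–1 cell per well, confirm single colonies, stain about twenty, and freeze a negative clone and a positive sibling. Then I will restain them, compare background-subtracted median binding on ice, and cross-check with heparin competition.

If it is uniformly negative, the parent is positive and assay background is excluded, I can claim HS independence under our conditions. For now, my answer is that the result is inconclusive.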